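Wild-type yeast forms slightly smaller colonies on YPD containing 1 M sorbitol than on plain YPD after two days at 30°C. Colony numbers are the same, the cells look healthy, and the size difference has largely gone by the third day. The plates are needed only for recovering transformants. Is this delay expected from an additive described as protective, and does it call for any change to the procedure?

Yes, the delay is expected, and the procedure needs no change. Sorbitol protects fragile cells from bursting by reducing the osmotic difference across the membrane, but at 1 M it is also a mild osmotic stress. Cells must make and retain glycerol to compensate, so they grow a little more slowly. Equal colony numbers and healthy cells show that viability is unaffected.

Allow three days at 30°C before picking, or four if the transformants are slow under selection, and bag the plates so that they don't dry out. Keep the sorbitol for spheroplasts, wall mutants or an electroporation protocol that calls for it. For a routine lithium acetate transformation of wild type, you can leave it out and may pick a day sooner.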